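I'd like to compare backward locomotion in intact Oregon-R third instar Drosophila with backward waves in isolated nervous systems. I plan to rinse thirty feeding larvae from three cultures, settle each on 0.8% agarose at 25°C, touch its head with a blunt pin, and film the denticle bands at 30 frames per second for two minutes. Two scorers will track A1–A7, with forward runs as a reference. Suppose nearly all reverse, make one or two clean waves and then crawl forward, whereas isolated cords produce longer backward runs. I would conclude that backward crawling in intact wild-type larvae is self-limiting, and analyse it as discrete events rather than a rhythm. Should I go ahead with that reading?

A larval wave takes roughly a second, so your camera gives about thirty frames per wave and several per segment. Missed waves are therefore unlikely to explain short bouts. Poor traction or damage from rinsing also seems unlikely if the backward waves are clean and the same animals then crawl forward normally. Two minutes is ample to capture the response.

The harder problem is how long the stimulus lasts. A pin touch takes a fraction of a second, and the first backward wave carries the head away from it. If the resulting excitation fades over roughly a second or two, there is time for only one or two waves. You would see that if the circuit shut itself off, but also if it were a perfectly good oscillator that runs only while driven. Nearly all of your recording therefore watches an animal with no remaining reason to retreat, and agreement among thirty larvae cannot separate those explanations.

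The isolated cords do not settle it either. They lack normal sensory feedback, and dissection may leave them with persistent drive or reduced inhibition. Their waves are also several times slower, which could exaggerate run duration, although it would not explain more waves per run. The comparison changes both the preparation and its input, so the difference need not reflect a stopping mechanism in intact animals. Treating the waves as discrete events is reasonable for these recordings, but one or two cycles cannot test whether the behaviour can be rhythmic.

I would conclude only that a brief head touch evokes one or two backward waves, as I am fairly sure the broader reading risks mistaking a short stimulus for a self-limiting motor programme. Make one addition: give intact larvae a sustained reason to retreat, such as blue light kept on the head for 20 to 30 seconds, and measure consecutive waves and their intervals. Regular trains would support a rhythm, whereas stopping after one or two waves despite continued avoidance would support your reading.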